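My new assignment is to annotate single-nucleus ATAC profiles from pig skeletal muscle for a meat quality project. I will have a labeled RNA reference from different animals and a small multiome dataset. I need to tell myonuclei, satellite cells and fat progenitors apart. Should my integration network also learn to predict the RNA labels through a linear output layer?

First I should integrate without labels and classify ATAC nuclei from their 30 closest RNA neighbors. Adding the label loss generally buys no clear improvement, costs GLUE accuracy, and makes roughly half of methods surer about types absent from the reference. With scDML, which benefits greatly, I would keep it.

That knowledge comes from humans and mice, so pigs could differ. I can hide the multiome pairing and compare held-out balanced accuracy at zero and several positive weights. Unless supervision wins beyond seed noise without overconfidence on missing types, I'll leave it off.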